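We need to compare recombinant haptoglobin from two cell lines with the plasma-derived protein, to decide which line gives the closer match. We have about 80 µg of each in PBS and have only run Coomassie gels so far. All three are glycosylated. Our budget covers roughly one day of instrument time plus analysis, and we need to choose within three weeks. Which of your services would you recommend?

The best use of your day is LC-MS/MS glycopeptide mapping of all three samples. I am an AI assistant and do not offer laboratory services, but a proteomics core with glycoprotein experience can do this. It confirms identity and compares glycans at haptoglobin's four N-glycosylation sites, all on the beta chain.

1. First check processing with 2 µg per lane on reducing and nonreducing gels. Mature haptoglobin gives a beta chain near 40 kDa and alpha chains near 9 or 16 to 20 kDa. Cell lines often secrete uncleaved precursor because they lack sufficient C1r-like protease, which could decide the choice immediately.
2. Check the plasma haptoglobin type, since pooled material contains variants with different alpha chains and oligomers.
3. Submit about 25 µg of each, which is fine in PBS. Request duplicate digests with trypsin plus Glu-C, because trypsin alone leaves two sites on one peptide.
4. Ask for site occupancy and relative sialylation, fucosylation and branching. Book now and agree on a reporting date, as analysis is the slow part.

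Choose on correct processing and assembly first, then glycan similarity. If glycopeptide analysis is unavailable in time, released N-glycan profiling by HILIC with fluorescence detection gives a good quantitative comparison without site information. Keep the remainder for a haemoglobin binding check.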